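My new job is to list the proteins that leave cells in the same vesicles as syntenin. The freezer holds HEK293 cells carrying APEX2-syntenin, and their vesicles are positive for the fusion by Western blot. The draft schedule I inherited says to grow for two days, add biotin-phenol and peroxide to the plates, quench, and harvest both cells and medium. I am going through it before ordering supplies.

Where are the vesicles when the peroxide arrives? On this schedule they are scattered through the medium. The reagents cross membranes, yet I could easily get well-labelled cells and no detectable biotin in the vesicles. Dilution is the suspected reason, although cells and medium might also consume peroxide or quench radicals. Later concentration won't fix that, so the harvest has to move ahead of the reaction.

After 48 hours with vesicle-depleted serum, I'll draw off the untreated medium and spin it at 300 × g for 10 minutes and 2,000 × g for 20 minutes. Roughly tenfold ultrafiltration and polymer precipitation will give me a pellet to handle like a monolayer. Without lysing or dislodging it, I'll apply 500 µM biotin-phenol for half an hour and 1 mM H2O2 for a minute. Then I'll quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, and lyse in RIPA with quenchers.

The plates get their own reaction. I'll only trust the vesicle labelling if its streptavidin smear clearly exceeds that of a pellet without peroxide.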